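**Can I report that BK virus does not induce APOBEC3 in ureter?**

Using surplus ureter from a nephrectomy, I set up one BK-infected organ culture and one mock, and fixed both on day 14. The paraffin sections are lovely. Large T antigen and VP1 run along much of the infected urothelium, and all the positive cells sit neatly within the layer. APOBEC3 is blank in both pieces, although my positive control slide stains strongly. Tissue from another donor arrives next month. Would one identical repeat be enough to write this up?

**Accepted answer**

Your VP1-positive cells are all still sitting within the layer on day 14. That suggests the infection has yet to reach its cytopathic phase, when those cells are isolated and ejected and APOBEC3 appears around them. Extensive viral staining with a blank APOBEC3 channel is quite expected beforehand. Your control shows that the stain works, but an identical repeat could just reproduce a premature harvest.

Give the next donor's pair about 21 days. Don't worry about running out of infected cells, as many remain at that age. Look through multiple levels for inclusion-bearing or dissolving nuclei and for VP1-positive cells coming off the surface. Co-stain for APOBEC3, then tally infected, neighbouring and distant cells separately against mock. Most positives should be neighbours with no viral antigen.

The timing rests on only a little qualitative work, so check it against your histology. If nothing is extruding and the mock looks well, go longer next time, and if the epithelium has fallen apart, go shorter. I would believe a negative once you can show late foci that remain unstained.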